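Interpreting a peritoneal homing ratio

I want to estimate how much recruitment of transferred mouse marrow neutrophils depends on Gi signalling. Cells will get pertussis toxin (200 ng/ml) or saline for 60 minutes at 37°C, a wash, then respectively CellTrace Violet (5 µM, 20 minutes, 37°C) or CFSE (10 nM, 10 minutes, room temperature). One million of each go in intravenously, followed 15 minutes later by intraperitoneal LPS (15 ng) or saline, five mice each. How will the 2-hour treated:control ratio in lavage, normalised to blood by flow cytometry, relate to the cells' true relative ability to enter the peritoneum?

Let's follow both populations from tube to cavity. Dye is tied to treatment, and the violet cells get more label and a warmer incubation, so could staining mimic inhibition? Both dyes couple to cellular amines, and these doses are normally well tolerated. Since chemokine-triggered arrest and chemotaxis rely heavily on Gi, we expect a severalfold toxin effect. To explain that, staining would have to disable most violet cells, whereas a rough allowance is 10–20%. Ten nanomolar CFSE is dim, but should remain distinguishable over two hours without division.

Next, treated cells may linger in blood because they home less well to marrow. Dividing by the blood ratio largely corrects this unequal supply. A terminal sample only approximates the two-hour average, but the ratio would need to drift severalfold to overturn our reading, which is unlikely.

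So the normalised ratio should reasonably track true relative entry, and we expect it to fall well below one. We divide treated:control in lavage by treated:control in blood for each mouse. A value of 0.2, for example, means roughly 80% less entry, with the remainder reflecting Gi-independent recruitment or incomplete inhibition. Saline mice should yield few donor cells, so we use them for background counts rather than ratios.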